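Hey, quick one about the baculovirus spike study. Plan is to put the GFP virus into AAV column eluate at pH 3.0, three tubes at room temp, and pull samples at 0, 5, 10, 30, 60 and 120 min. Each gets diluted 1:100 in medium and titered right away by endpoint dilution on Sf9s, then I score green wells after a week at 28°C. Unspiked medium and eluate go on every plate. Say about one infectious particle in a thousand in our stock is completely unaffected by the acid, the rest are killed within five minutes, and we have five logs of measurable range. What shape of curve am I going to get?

Your medium controls are unspiked, so nothing directly tracks what two hours on the bench does to the virus. That would only bend the curve if room temperature alone cost a sizeable fraction of a log, though. Budded baculovirus holds its titer well over hours, so any loss should vanish within the roughly 0.3 log scatter of an endpoint assay, and it certainly couldn't explain a thousandfold fall in five minutes.

You'll get an L-shaped, biphasic curve. On a plot of log titer against time, it drops about three logs by 5 minutes, then stays flat at 0.1% of input through 10, 30, 60 and 120 minutes. You won't resolve the initial slope, and your zero may already read low if the acid acts before you get that sample diluted.

The plateau sits about two logs above your detection limit, so you'll still see green wells at the lower dilutions at every time point. The reduction tops out at about three logs, and holding longer won't improve it.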